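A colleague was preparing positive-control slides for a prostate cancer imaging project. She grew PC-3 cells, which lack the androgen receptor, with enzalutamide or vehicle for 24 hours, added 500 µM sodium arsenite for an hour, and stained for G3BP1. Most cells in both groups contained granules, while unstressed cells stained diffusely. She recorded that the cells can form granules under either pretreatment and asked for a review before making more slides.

Her procedure is suitable, and her conclusion follows from it.

Seeing enzalutamide beside 500 µM arsenite does prompt one check. In AR-positive cells, the antagonist lowers the assembly threshold enough for an otherwise ineffective dose, around 20 µM, to produce granules. Anyone measuring the receptor's contribution has to work under that combined mild stress and fix early, because knockdown causes only a lag that heavy stress conceals.

These cells have no AR, so there is no receptor contribution for the high dose to conceal, and enzalutamide sensitization is not expected. Her claim is also simply that the cells can form granules, which is what conventional arsenite treatment shows well. A low-dose titration and a time course would not improve a slide meant to be reliably positive.

She should make the remaining slides at the same dose and time, include an unstressed coverslip in each batch, and image them all with the same settings. The notebook entry can stand as written.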